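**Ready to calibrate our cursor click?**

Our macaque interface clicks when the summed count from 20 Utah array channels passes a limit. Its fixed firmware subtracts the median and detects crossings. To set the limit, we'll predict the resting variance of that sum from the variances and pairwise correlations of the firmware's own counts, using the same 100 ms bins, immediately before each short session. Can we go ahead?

**Best answer**

Day-to-day instability is the standard objection, and calibrating every session answers it. More interesting is that you're correlating sensors that can be set off together by common noise. Background voltage can do that 400 μm apart, after the median and with ordinary-looking spikes, so a claim about neurons would call for whitening first, based on a covariance with the spikes taken out.

That error arises when the correlations are attributed to neurons, though. You want the variance of the very counts your device adds up. It equals the sum of their variances plus twice each pair's covariance, whatever produces them. Any joint false crossings will be there during use too, and belong in the estimate.

Go ahead with the firmware's counts as they are, and set the limit from them.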